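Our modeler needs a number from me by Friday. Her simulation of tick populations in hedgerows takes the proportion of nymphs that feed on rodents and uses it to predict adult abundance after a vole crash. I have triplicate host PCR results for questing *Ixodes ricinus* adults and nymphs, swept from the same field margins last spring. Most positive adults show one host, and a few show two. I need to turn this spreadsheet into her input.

Normally I would send the rodent share in adults, but that treats every detection as nymphal. Larval host DNA can outlast two molts and may appear about as often, sometimes alone. If larvae favor rodents, I would exaggerate the crash's effect on nymphal feeding.

I will mark all adult detections as larval or nymphal, stage unresolved, regardless of signal strength. Double detections stay, provided the blanks are clean and cross-reaction is ruled out.

Counting each host once per tick, I will divide rodent detections by all host detections to get A for adults and L for nymphs, whose only meal was larval. The nymphal share is then roughly (A − fL)/(1 − f), where f is the larval fraction of adult detections. This assumes comparable cohorts and detectability.

I do not know f, so she gets a range spanning all values that leave no negative shares. We will trust only predictions that survive that range. Carryover evidence is sparse and inconsistent, so I should also test our assay on adults with known feeding histories.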